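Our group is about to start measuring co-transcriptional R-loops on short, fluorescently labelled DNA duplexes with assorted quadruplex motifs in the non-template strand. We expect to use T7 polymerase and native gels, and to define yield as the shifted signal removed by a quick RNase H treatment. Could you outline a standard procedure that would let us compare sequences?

I'd change that definition. Of the two R-loop bands these templates produce, the faster, DNA-quadruplex species is only partly removed by gentle digestion. Short-loop sequences retain most, so they would look poorer than they are.

For each new template, identify the pair by swapping out GTP. You lose both with 1 mM ITP, and just the slower with 1 mM 7-deaza-GTP, each supplemented with 4 mM GMP. Also fold a marker from untranscribed DNA in 100 mM KCl and 40% PEG-200, ramping down from 95 °C at 1 °C per minute. Neither marker-level signal nor anything persisting with ITP counts.

Experience with resistance varies by lab, so compare untreated material with 2.5 U RNase H per 20 µL for 5 minutes at 25 °C and 15 to 30 minutes at 37 °C. The latter can go to completion. Quench with about 0.08% SDS plus 10 mM EDTA, load, and excite the DNA's dye directly.

Reserve subtraction for digests that clear both bands. Make your default the two bands' combined percentage of the undigested lane.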